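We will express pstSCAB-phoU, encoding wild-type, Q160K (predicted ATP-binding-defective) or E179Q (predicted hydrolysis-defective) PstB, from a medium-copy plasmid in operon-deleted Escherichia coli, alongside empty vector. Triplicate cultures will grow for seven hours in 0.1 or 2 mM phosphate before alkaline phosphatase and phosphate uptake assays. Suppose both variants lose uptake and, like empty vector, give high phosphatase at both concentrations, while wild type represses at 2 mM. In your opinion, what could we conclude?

Your wild-type control shows that the plasmid restores regulation and that 2 mM phosphate remains repressing after seven hours. The question is why the variants fail to do the same.

My first concern would be missing protein, since degraded PstB would also resemble empty vector. This mutational approach comes from ABC transporters such as the maltose system, and relies on an ATPase domain that folds and docks onto its membrane partners without needing to turn over ATP. PstB is a conventional member of that family, working in its native host with its partners coexpressed. Q160 lies in the signature motif and E179 is the catalytic glutamate, so both serve the nucleotide site rather than the hydrophobic core. Such substitutions usually preserve folding, particularly glutamate to glutamine. With medium-copy expression, both proteins would probably have to be severely depleted to look completely null, which is possible but unlikely.

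The approach also relies on the predicted state persisting, which is easier to establish with purified protein than in cells. Your assays measure neither nucleotide occupancy nor conformation, so they cannot show that either variant is locked in a particular shape.

I would conclude that both substitutions abolish Pst transport and phosphate-dependent repression, most likely because both functions need an intact PstB ATPase cycle. In particular, the E179Q result gives no support to the idea that ATP binding alone suffices for repression. It would not show that phosphate flux itself is the signal. A membrane-fraction PstB immunoblot would strengthen the mechanistic claim, and I would expect it to show both variants present.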